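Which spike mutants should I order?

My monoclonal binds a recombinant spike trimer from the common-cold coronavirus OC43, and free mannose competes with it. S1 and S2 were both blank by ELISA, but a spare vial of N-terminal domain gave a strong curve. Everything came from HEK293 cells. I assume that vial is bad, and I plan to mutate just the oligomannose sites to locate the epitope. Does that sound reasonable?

Keep the vial. A domain can show real binding when S1 shows none, even from matching cells. This has been seen with few antibodies, so verify yours by running trimer, S1, S2 and every individual domain together, ideally with two control antibodies per domain.

Also widen your mutant list, because an antibody that recognizes free mannose can still require complex glycans. Compare ordinary antigen with antigen from GnTI-deficient cells, checking that the latter has a lower mass. Weaker binding points to processed glycans.

If the N-terminal domain holds up, make one knockout for every N-linked site in it. Score each titration as mutant area under the curve divided by wild-type area. Low scores suggest contacts, while high scores may mean you removed shielding. Check the candidates' glycan classes against site-specific mass spectrometry data.

You still only have a lead at that point, since the trimer may not depend on those sugars. Test single and combined candidate knockouts in the soluble trimer, plus a version lacking the domain, before naming the epitope.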